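When does a low number only mean poor access? I've been reading about cellulose analysis, where acid breaks powder down into sugars. Some coarse grades survive the customary hour of swelling, probably because acid penetrates slowly, and so yield too little glucose. Easy grades give no hint of this.

Then there are the porous inserts used to test whether cells pass lipid without touching. They can show no transfer when unfiltered donor medium shows plenty, possibly because the pores stop large carriers. In each case something seems to stand between the material and its detector.

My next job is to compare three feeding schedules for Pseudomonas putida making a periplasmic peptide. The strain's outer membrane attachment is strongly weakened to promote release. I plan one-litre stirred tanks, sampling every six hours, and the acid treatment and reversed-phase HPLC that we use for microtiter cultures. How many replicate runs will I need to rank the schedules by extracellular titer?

Replicates won't help if part of every sample is out of reach, because they all repeat the undercount. Vesicles from that loose membrane could be my coarse grains, and plates my easy grade. If feeding alters shedding, I could rank accessibility and call it yield. The insert differs in being a barrier that the experimenter adds, which tells me to leave out filters too.

I don't know that P. putida behaves this way. But in strongly Lpp-depleted E. coli reactors, this assay can miss almost all the peptide, probably inside vesicles, while spikes and plate samples look fine.

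So I'll pilot each schedule first. I'll heat untreated supernatant in SDS sample buffer and quantify dilutions on Coomassie-stained Tricine gels, with standards on every gel and a preinduction lane. HPLC must agree at early, middle and late times under all three schedules. Otherwise I'll use the less precise gel, and set the replicate number from repeat runs measured that way.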